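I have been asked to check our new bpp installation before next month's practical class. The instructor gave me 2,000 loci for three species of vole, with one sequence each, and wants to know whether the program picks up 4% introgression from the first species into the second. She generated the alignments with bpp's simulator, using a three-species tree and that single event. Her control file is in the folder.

A few percent from single sequences would worry me in wild animals, where the verdict can depend on which relatives and other gene-flow events enter the model. But these alignments were simulated from three species and one event, so nothing has been omitted.

I'll simply fit the generating model with a uniform prior on the introgression probability φ, check that two chains agree, and compare the interval with 0.04. I'll calculate B ≈ 0.01/Posterior(φ<0.01) and look for B>100. A miss could just reflect low power, and success won't validate triplets for real voles.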